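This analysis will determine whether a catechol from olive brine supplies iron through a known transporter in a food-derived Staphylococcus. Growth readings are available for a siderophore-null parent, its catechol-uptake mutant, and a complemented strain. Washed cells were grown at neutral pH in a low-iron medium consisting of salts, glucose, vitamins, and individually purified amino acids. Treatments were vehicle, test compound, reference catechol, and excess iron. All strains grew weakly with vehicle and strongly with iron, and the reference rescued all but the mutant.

These readings arise because iron-starved cells grow further when given iron in a form they can import. The vehicle wells measure what the medium supports alone. That baseline can mislead when casamino acids are present, since they may contribute catechol-like carriers that feed only strains with the transporter. Here the amino acids were individually purified and the controls behaved as required, so the standard comparison applies without further medium testing.

We will subtract matched cell-free blanks and average technical replicates within each independent culture. For every culture, the response will be the corrected endpoint OD with test compound minus the corrected endpoint OD with vehicle. We will report each strain's mean response, then estimate the parent-minus-mutant and complemented-minus-mutant differences with 95% confidence intervals.

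Uptake will be attributed to the transporter if the parent responds, the mutant responds less, and complementation restores the response. Similar positive responses in all strains will indicate that this transporter is dispensable. If the parent does not respond, we will report no detectable benefit at the concentration tested.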